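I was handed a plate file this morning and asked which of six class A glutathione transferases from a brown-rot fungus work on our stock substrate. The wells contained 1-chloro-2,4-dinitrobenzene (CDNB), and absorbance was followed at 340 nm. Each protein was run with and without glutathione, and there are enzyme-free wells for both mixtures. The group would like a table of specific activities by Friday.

Can I treat the wells lacking glutathione as negatives? That would mislead me with 4-methylumbelliferyl acetate, which this class can slowly cleave unaided, and whose cleavage glutathione can either speed up or suppress. There I would score each condition separately.

But this plate used CDNB. The signal comes from its glutathione conjugate, which cannot form without glutathione, so those wells are true negative controls.

I'll take initial slopes from the complete reactions, subtract the enzyme-free slope with glutathione, and convert to micromoles per minute per milligram using the extinction coefficient, path length, volume and protein mass.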